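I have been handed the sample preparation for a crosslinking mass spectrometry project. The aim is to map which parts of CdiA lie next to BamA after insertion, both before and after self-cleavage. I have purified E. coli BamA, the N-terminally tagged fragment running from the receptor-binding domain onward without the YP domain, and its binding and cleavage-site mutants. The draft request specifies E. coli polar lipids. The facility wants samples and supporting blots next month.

The maps will only mean something if my tubes contain the states written on their labels. A crosslinker could capture CdiA that has merely docked, and I would still receive a convincing list of contacts. So I need cleavage working first.

That makes the lipid my main decision. I see why someone wrote down polar extract, since BamA folds barrels in it. But CdiA apparently uses BamA only as a landing site and does its own inserting, and I should expect no cleavage in extract. I will change the request to DMPC, the best of the saturated C10–C14 phosphatidylcholines that support the reaction. I worry a little about spontaneous entry into a thin bilayer, but that should account for only about a tenth cleaved, while BamA should bring it above two thirds.

I will put 40 µl of sonicated aqueous DMPC, 20 mg/ml, into 200 µl of 10 µM BamA in Tris-buffered saline at pH 8 with 0.03% dodecyl maltoside, and make a blank without protein. Both get five minutes on ice, then 8 ml of detergent-free buffer and another 30 minutes in the cold. After two hours at about 250,000 × g, I will resuspend each in 200 µl and sonicate just until translucent.

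My pilot will contain about 2.5 µM BamA and 1 µM CdiA straight out of urea. DMPC melts near 24 °C, so I will use a block held at 25 °C. I will sample across four hours, blot the tag, and plot cleaved/(cleaved + uncleaved). The binding mutant should resemble the blank, and the cleavage-site mutant should remain full length.

Stable association should be largely complete in half an hour, which I will verify by pelleting and carbonate washing. Then I can submit the inserted cleavage-site mutant as the earlier state and four-hour wild type as a mostly cleaved state. My report must say that contacts could differ when lipopolysaccharide is present.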